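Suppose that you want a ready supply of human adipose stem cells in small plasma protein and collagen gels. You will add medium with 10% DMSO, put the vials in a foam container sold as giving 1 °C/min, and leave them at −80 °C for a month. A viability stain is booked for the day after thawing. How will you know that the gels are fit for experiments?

That stain cannot tell you. Containers with this rating can differ about threefold in cooling time. Cells from a faster one can look equally viable next day, yet secrete less and later die more often, although speed itself is not the proven cause.

So log a medium-filled dummy vial in your loaded container. Going from −10 to −40 °C should take about 30 minutes or somewhat longer. If yours is much faster, split a batch with a slower container, and switch if that recovers better. Either way, compare viability, cell numbers and secretion with unfrozen gels at 24 and 96 hours.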